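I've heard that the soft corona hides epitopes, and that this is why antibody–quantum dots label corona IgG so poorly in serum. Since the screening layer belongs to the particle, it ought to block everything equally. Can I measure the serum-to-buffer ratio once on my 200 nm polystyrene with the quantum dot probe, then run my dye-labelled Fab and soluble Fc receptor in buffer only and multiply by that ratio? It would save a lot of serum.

No, each reagent needs its own comparison. On these particles, 50% human serum does hinder antibody–quantum dot binding, leaving roughly 5–20% of the buffer signal. Soft corona screening is the probable explanation, but serum could instead foul the conjugate or occupy it with residual IgG. Even real screening need not affect a small Fab equally.

Titrate each reagent in buffer and in 50% IgG-depleted serum, shaking for an hour at 37 °C. Read unwashed, subtract probe-only blanks and compare plateaus. Threshold out free probe, start near 0.5 mg/mL particles and keep the concentration identical throughout, as events contain many particles.

Where signal falls, try serum before labelling (expose for an hour, wash, label in buffer) and after labelling (label in buffer, wash, read in depleted serum). The first detects epitope loss or lasting coverage, and the second detects optical interference or probe loss. Passing both shows hindered binding, whether on the particle side or the probe side.

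Save serum by shrinking your volumes, and measure the Fab and receptor directly in both media.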